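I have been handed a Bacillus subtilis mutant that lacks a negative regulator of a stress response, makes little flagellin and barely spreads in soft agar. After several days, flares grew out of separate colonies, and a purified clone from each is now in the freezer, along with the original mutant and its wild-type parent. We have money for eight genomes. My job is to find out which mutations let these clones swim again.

My first thought is to sequence seven escapers and their parent, then name the gene hit most often. But the plate rewards anything that reaches the edge sooner, and a few days can select faster spreaders even from wild type. One clone could carry both a suppressor and a general improvement. If the improvements concentrate in one gene while suppressors scatter across a pathway, my tally will pick the wrong gene, even if every escaper has it mutated.

So what I need most is wild type that has been through the same selection. The freezer stock cannot show me that.

1. I will inoculate independent wild-type colonies, matching the escapers' medium, temperature, lighting and duration. I will pick and purify their edges identically, however ordinary they look.

2. I will sequence both unselected parents, four independent escapers and two independent wild-type edge isolates.

3. I will call variants, including large deletions, and subtract each parent's from its descendants. I will compare backgrounds by gene, since substitutions may differ. Genes hit in both are probable assay adaptations.

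4. I will group the remaining escaper changes by operon and pathway before calling any a passenger. Our deletion should overactivate the stress response, so damage to its activators would fit.

5. If a recurrent gene stays ambiguous, I will sequence just that gene in more wild-type edge isolates. With n controls, I miss a gene hit in a fraction f of lineages with probability (1 − f)^n, which is a quarter for two controls at f = 0.5.

The evidence for this pattern is slim, and shared mutations might still contribute to rescue. I will therefore check whether flagellin returns, rebuild the candidate and the adaptation singly and together in the unselected mutant, and put the adaptation into wild type. I must score spreading early, before fresh suppressors appear. Until then, I have only candidates.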